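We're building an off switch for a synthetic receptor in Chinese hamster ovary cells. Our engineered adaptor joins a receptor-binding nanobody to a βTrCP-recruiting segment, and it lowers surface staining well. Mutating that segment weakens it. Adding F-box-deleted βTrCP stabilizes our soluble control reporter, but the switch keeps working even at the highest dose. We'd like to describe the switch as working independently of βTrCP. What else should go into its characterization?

Your control is a soluble reporter, while your claim concerns a receptor at the membrane. Protection of one substrate doesn't show that the deletion construct can protect another, and a βTrCP-dependent target can stay suppressed across a whole titration. The precedent is limited and comes from human cells, so settle it directly in your hamster line.

Use CRISPR to remove both βTrCP1 and βTrCP2, confirm each allele by sequencing, and check that the reporter is stabilized. Reintroduce the paralogs in separate stable lines, because a recruiting segment may favor one, much as HIV-1 Vpu favors βTrCP2.

Give every line empty vector, intact switch, or mutated switch, and divide the empty-vector staining by each of the other two. If βTrCP drives the switch, the intact version's ratio will drop toward one in the knockout, meet the mutant's, and pull away again after the relevant add-back. A leftover difference could mean your mutation also removed a trafficking contact. Claim independence only for the activity that survives the verified knockout.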